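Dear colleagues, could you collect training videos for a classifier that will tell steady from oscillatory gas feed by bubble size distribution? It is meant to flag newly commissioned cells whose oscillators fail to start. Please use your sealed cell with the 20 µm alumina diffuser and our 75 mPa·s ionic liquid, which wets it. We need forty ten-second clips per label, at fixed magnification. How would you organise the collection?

We would normally mix the order, but your labels describe the present setting of a device whose output also depends on its past. In that situation, examples filed as untreated can carry the signature of an earlier treatment, and the classes blur together.

Steady clips filmed after oscillation tend to have histograms resembling a blend of both modes. Your classifier would learn too small a separation, and its steady examples would misrepresent a cell whose oscillator has never started.

The bubbles stay about 25–45% below their original steady diameter, probably because pulsing pulls liquid into the ceramic. This lasts around half an hour, and possibly until the diffuser is dried.

We'll therefore start from a clean, dry diffuser and film all forty steady clips, once size is stable, before any pulse reaches the cell. The forty oscillatory clips will follow over a similar period, with lighting and mean outlet flow unchanged. Any later steady footage will get a third label, with the time since switching. For an independent test set, we'll drain, clean and dry everything, verify the baseline and repeat that order.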